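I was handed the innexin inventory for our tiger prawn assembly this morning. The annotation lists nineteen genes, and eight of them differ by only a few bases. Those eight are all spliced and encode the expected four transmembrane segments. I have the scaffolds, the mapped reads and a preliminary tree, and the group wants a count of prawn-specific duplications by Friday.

I need to know what surrounds those eight before calling them duplications. A large endogenous virus carrying one innexin would give me a convincing spliced gene at every insertion. I'll align their flanks, extend any shared sequence into a complete consensus, and search it for viral polymerase, capsid and envelope genes. Nonoverlapping matched length across the assembly divided by consensus length will give me its copy number. A viral unit present about eight times could explain the whole cluster. Each innexin I confirm inside one goes in a separate column, outside the prawn duplication count.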